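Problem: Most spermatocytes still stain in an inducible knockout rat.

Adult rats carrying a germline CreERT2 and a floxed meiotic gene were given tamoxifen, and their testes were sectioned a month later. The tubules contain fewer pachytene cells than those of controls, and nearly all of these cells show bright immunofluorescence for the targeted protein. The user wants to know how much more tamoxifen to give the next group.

Remedy: Try earlier collection before raising the dose. Spermatocytes can lose a protein within days without dividing. If they then die and are not replaced, a late section mainly shows cells that escaped deletion, even after efficient induction.

Sample every two days from the last dose through day 8. At each point, count pachytene cells per tubule and score the fraction lacking protein. Use the earliest day when most are negative and numbers still approach those of treated controls. If both measures subsequently fall, selection is likely. Mouse timings may not transfer to rats.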